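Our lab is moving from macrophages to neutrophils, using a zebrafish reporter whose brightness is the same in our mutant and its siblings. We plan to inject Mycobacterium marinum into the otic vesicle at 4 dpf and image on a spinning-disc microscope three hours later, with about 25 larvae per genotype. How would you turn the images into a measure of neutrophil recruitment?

With equally bright cells, you needn't fear detecting one genotype more easily. The open decision is where a cell must be to qualify as recruited. A region borrowed from anatomy undercounts whenever migrants congregate beside the structure, and that can flatten differences between groups.

Macrophages do this in the infected ear. They can be counted inside at 3 dpf, but at 4 dpf they enter less readily and gather around it. Since the reason is unknown, I can only suspect the same of neutrophils. If it applies, scoring the interior could hide your mutant's phenotype.

Before choosing a region, film a few infected and mock-injected wild types at 4 dpf, from one to five hours after injection, with generous margins around the ear. The movies should reveal where neutrophils accumulate. If they enter freely, count inside. If they collect outside, plot density against distance from the wall and fix a band ending where the infected and mock curves meet. Then record both compartments, and use their sum minus each genotype's mock mean.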